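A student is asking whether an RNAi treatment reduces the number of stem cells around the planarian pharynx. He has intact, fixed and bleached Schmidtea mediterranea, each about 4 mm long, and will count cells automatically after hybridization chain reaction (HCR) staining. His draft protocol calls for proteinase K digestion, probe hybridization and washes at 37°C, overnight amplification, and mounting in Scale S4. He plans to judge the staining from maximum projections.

Question 1. How should he permeabilize the animals, and why?

Answer. He should replace digestion with DEEP-Clear S1 for 30 minutes at 37°C, followed by washing in 5× SSC with 0.1% Triton X-100. Protease helps label the interior but leaves individual cells scarcely brighter. S1 gives a marked gain in both respects, even in worms that are already bleached. Combining the two offers no advantage.

Question 2. Which later steps would cost him signal?

Answer. Warm probe washes sacrifice about two thirds of it. He should still hybridize at 37°C, but wash at room temperature, four times for 30 minutes. Scale S4 would eliminate the fluorescence, so he should choose ProLong Glass, 80% glycerol or Fluoromount-G.

Question 3. How can he tell whether the counts are trustworthy?

Answer. Projections can conceal a dim interior, and this treatment has had only limited testing. He should plot cell intensity against depth at fixed settings and check counts by hand beside the pharynx. Cooler washes are less stringent, so he also needs irradiated and no-probe controls.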